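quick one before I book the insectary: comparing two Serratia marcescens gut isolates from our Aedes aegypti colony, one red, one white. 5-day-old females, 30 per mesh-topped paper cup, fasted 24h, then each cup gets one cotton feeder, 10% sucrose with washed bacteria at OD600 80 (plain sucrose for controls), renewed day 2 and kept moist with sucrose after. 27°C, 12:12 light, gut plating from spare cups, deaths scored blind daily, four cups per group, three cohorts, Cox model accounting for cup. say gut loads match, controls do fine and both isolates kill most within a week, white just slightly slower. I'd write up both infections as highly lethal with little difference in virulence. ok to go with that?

Healthy sucrose controls would make the fast, cups and incubator unlikely causes of death. Washing removes most spent medium, and matching gut loads argue against one isolate simply being eaten more. Neither check shows whether the assay could separate a mild isolate from an aggressive one.

That depends on dose. OD600 80 is, very roughly, tens of billions of cells per mL, so a microlitre meal delivers tens of millions of bacteria, with repeated meals available. This could overwhelm the gut and bypass differences in establishment or immune evasion. Isolates with very different lethal doses could then kill at nearly the same speed and give matching loads. The white isolate's slight delay might be a small difference or a large one compressed near the ceiling, and the Cox model cannot tell which.

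The feeder is also the only source of food and water. Serratia ferments sucrose, and such a dense slurry could become depleted, unpalatable or clogged at 27°C. Topping up with sucrose eases depletion and drying, but leaves the fouled cotton in place. Already fasted females could therefore die partly from poor intake while controls thrive on clean feeders. Positive gut plates would show that they fed at some point, but not that they kept feeding adequately.

The proposed write-up carries a substantial risk of understating a virulence difference, and a smaller but credible risk of blaming infection for starvation. Book the insectary with two changes. Run both isolates across a dose range, for example OD600 0.08, 0.8, 8 and 80, and replace every feeder with clean sucrose after a fixed exposure of about 24 hours. Similar survival at doses giving partial mortality would support similar virulence with reasonable confidence.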